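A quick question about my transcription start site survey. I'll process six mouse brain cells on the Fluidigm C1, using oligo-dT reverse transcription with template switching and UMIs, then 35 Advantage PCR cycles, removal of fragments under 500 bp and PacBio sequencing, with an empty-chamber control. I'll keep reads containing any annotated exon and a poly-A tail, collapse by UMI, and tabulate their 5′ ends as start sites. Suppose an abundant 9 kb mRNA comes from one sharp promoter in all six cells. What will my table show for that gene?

Reverse transcriptase starts at the poly-A tail and works towards the cap, and template switching adds your adapter where it finishes. Switching favours capped ends, but it also happens where the enzyme stalls or reaches a break in the RNA. So having both adapters doesn't prove that a cDNA is complete.

Would incomplete copies be common enough to matter? For a 1 kb message, many copies would reach the cap. At 9 kb, only a small minority are likely to, and 35 PCR cycles will then strongly favour the shorter products. A 1.5 kb partial copy passes your size cut, contains an annotated exon and has a poly-A tail, so you keep it. It also has its own UMI, so collapsing preserves it, and the empty chamber tells you nothing about it.

Your table will therefore show many apparent start sites scattered through the transcript, mostly within the last few kilobases, including the 3′ UTR. The real promoter will have few molecules, possibly none. Cells will seem to use different starts, and recurrent stalling positions may even look like shared alternative promoters.

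I'd count an end as a start site only when it matches an independent CAGE peak or annotated promoter, with an extra untemplated G as supporting evidence of a cap. Label the rest as possible truncations. To discover new starts in genes this long, use a cap-selected 5′ method with random priming.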